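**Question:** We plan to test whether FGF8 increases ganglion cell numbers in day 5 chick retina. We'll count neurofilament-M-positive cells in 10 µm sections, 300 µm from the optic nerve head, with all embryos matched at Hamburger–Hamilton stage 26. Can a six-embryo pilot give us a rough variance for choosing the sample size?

**Best answer:** Uneven development is the usual worry, but your stage matching covers it. I'd look at letting one label define the cell type. Labels thought exclusive often turn up elsewhere when someone surveys properly. In newborn gerbil ears, a supposedly neuron-specific promoter can also drive expression in sensory hair cells, possibly because the local dose is high.

Your pilot would give the variance of an inflated, mixed count, and more embryos could just make you surer of mistaking general neurogenesis for ganglion cell production.

At this age, precursors of every retinal neuron class transiently express neurofilament-M and the RA4 antigen, and neither shape nor position separates them. Pilot with Islet1 (1:50) and Prox1 (1:5,000), counting Islet1-positive, Prox1-negative nuclei. If treatment speeds development, or you extend to day 6, also exclude choline acetyltransferase-positive amacrine cells, which pass that rule. Base your sample size on those counts.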